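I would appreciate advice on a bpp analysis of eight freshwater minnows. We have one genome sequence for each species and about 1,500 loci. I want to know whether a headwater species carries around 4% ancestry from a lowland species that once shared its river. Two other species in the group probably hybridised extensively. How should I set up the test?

The usual setup is the two focal fish plus one relative, and its flaw is that it hides any dependence on what was left out. With one sequence per species, a weak event can pass decisively in a triplet and fail decisively in the full clade. Modelling other gene flow can shift the verdict too. The evidence comes from a weak event in Drosophila coding genes, but I would not assume that minnows escape.

Randomly halve your loci and keep the priors unchanged. On one half, analyse three species, then five including the other hybridising pair, then all eight. Run the five and the eight both with and without that pair's exchange. Treat Bayes factors over 100 as support, those of 0.01 or less as rejection, and the rest as inconclusive.

These runs can uncover a conflict but cannot arbitrate it, and whether another check would do better is untested. If they agree, confirm with the remaining loci and report that verdict. If they disagree or stay inconclusive, report the headwater ancestry as unresolved.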